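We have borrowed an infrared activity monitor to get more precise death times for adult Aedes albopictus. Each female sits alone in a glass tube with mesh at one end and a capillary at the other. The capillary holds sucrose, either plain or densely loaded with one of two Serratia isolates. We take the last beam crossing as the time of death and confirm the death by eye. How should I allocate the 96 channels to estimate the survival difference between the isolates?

Fit a sterile water wick at the mesh end of half the tubes in every treatment, and base your main estimate on those tubes. That gives six groups of sixteen per run. Keep the wicks wet throughout and well away from the sugar, and repeat with fresh cohorts.

A female whose only liquid is a heavy suspension can die partly for want of clean water, however precisely you time her death. Females on plain sucrose face no such shortage, so they cannot reveal it. The milder isolate's hosts may lose many more days this way, pulling the two curves together.

Within each treatment, subtract median survival in wickless tubes from that in watered tubes. Test the isolate-by-water interaction with run accounted for, and show both sets of curves. This also checks whether an effect known from sparse evidence holds in your species and apparatus.

Plate guts from spare tubes in all six groups at 24 to 48 hours and again later. A survival gain at unchanged loads suggests water stress, while reduced loads leave lower intake or clearance as possibilities.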